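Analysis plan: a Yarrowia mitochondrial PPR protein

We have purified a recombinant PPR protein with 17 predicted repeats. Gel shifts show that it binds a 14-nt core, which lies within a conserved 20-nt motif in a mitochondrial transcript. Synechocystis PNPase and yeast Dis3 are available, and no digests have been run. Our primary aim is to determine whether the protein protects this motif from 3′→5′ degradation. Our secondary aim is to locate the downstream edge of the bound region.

Primary substrate. The RNA will terminate 0–1 nt after the motif in a 3′ hydroxyl, with no more than 2 nt upstream. This is the critical design choice. A conventional loading tail, even one of around 8 nt, may allow PNPase to engage and run through a bound protein, producing a false negative. We will include all 20 nt, since each repeat reads about one nucleotide and fungal repeats can escape prediction.

Reactions. Initial conditions will be trace labelled RNA and about 1 µg protein in 15 µL, preincubated on ice for 20 minutes. Digestion will use 0.2 µg PNPase, 2 mM magnesium and 2 mM phosphate for 30 minutes at 25°C.

Primary outcome. We will report full-length intensity after digestion as a fraction of that in the protein-only lane, thereby allowing for contaminating nucleases. No truncated product is expected.

Decision rule. Complete or partial protection will be accepted as specific only if the RNA is degraded when BSA is substituted, survival climbs across a protein titration, and a nonbinding RNA of comparable length and composition is unprotected. A negative result will trigger a gel shift on the identical substrate before the site is rejected.

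Secondary outcome. Because the primary substrate cannot reveal a boundary, we will digest a separate RNA with Dis3. It will carry 9 nt before the motif and 12 nt after it. A stall should yield 32–34 nt, comprising the upstream flank, the motif and 3–5 additional nucleotides.

Design check and limits. The rationale comes from qualitative work on a single protein, and experience across laboratories is inconsistent. We will therefore also expose the flanked RNA to PNPase. If our protein stalls it, tailed substrates will be acceptable thereafter. A difference between substrates will not prove displacement, because flanks can alter folding. No outcome here will establish a stabilizing role in vivo.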